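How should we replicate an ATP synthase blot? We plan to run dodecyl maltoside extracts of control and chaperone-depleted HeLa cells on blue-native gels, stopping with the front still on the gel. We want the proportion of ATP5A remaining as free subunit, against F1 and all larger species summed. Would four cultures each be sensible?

Losing free subunit off the bottom would be the usual concern, but you retain the front. There is also the chance that processing dislodges a component, as when the ARP2/3 complex is lost from leaf cells during staining, probably because conventional fixation anchors it poorly. Indeed, Coomassie can split F1 from Fo, which is why holoenzyme assembly calls for high-resolution clear-native gels.

To bias your result, however, that split would have to move signal between your categories. Released F1 still carries its ATP5A and goes into the same sum as the holoenzyme.

Keep your blue-native gels. Four independent cultures each is a reasonable start. Put both conditions on every gel, avoid saturated exposures, and calculate one proportion per culture.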